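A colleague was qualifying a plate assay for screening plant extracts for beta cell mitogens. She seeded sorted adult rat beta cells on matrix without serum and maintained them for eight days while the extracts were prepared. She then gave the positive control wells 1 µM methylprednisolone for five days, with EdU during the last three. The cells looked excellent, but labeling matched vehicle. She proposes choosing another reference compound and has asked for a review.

Keep methylprednisolone, and repeat the plate with the first dose on day 1, or day 3 at the latest. In these conditions, rat beta cells can stop responding to glucocorticoids by day 6 even though nearly all remain alive. The wait for the extracts could therefore explain the failed control, and extra wells or longer labeling would not rescue it. Her record should read, "No increase when started on day 8; inconclusive because cells may have lost responsiveness."

To check, she should divide a fresh preparation between treatment on days 1–6 and treatment on days 8–13. Each arm needs vehicle wells of the same age, fresh medium and compound every three days, and 10 µM EdU for its last 72 hours. A response confined to the early arm confirms the timing problem. If neither responds, she should check dose, glucose and EdU detection.

For the screen, the extracts should be ready before the cells are isolated. Whether other mitogens share this window is unknown, so their start days need comparing too.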